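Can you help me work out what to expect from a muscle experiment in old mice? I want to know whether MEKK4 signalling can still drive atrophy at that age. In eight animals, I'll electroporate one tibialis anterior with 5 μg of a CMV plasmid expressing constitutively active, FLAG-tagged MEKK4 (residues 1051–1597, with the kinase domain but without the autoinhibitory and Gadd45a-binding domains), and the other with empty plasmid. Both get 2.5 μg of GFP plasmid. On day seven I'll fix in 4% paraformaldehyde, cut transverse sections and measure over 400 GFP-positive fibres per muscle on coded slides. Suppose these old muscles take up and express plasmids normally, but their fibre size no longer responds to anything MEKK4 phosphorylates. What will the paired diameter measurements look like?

Let's follow the construct into the fibre. It is expressed and active without Gadd45a, but by our assumption nothing it phosphorylates changes fibre size. Any difference between legs would need another route.

Could simply making the protein shrink fibres? In rough numbers, a tibialis anterior weighs 40 to 50 mg, contains about 8 mg of protein and replaces a few percent daily, so it makes one or two milligrams in a week. A 10% fall in diameter means about a 19% fall in area, or roughly 0.7 mg of protein if half the muscle is transfected. Even if we generously allow tens of micrograms of this roughly 60 kDa fragment, we are diverting only a few percent of synthesis in those fibres, far short of what we need.

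Could it instead sequester something scarce, such as its downstream MAP kinase kinases? That takes less protein, but it would have to disable a pathway needed to maintain size enough to show within seven days. The fragment lacks the large regulatory region, including the Gadd45a-binding site, and nothing here points to such an effect. A kinase-dead version would be useful if we did see shrinkage, but we have no good reason to predict it.

We should also consider electroporation injury, which can leave small regenerating fibres at day seven. Both legs receive the same pulses and the same DNA load, and we select fibres by GFP in both, so this should add scatter without favouring either side.

We therefore expect essentially equal mean diameters in the MEKK4 and empty-plasmid legs, with overlapping fibre size distributions. The eight paired differences should scatter around zero, perhaps by a few percent either way, giving a ratio near one and no consistent shift towards smaller fibres, despite good GFP and FLAG expression.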